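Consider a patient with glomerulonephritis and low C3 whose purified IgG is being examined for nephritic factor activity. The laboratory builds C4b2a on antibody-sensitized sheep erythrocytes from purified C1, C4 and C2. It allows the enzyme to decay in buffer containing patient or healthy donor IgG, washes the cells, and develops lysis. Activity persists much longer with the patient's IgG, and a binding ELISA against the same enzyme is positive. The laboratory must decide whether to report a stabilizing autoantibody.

Most workers would begin by comparing residual activity with the healthy donor range, and here that is the correct analysis.

Extra care is needed when subtyping antibodies against the alternative pathway convertase, C3bBb. Properdin binds that enzyme, and some antibodies stabilize it in serum only when properdin is blocked, despite remaining ELISA-positive at a low properdin concentration. Those investigations require functional tests with and without properdin. The enzyme in this example, however, is the classical pathway convertase, C4b2a. It contains no C3b, is not stabilized by properdin, and decays here in a purified system. Blocking or titrating properdin would add nothing.

Proceed by subtracting background lysis and expressing the activity remaining at each time relative to its starting value. Use equal IgG concentrations for patient and donors, keep lysis below saturation, and include a known positive sample. If replicate measurements exceed the laboratory's established cutoff, report a C4 nephritic factor. The prolonged activity establishes stabilization, and the ELISA supplies supporting evidence of binding.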